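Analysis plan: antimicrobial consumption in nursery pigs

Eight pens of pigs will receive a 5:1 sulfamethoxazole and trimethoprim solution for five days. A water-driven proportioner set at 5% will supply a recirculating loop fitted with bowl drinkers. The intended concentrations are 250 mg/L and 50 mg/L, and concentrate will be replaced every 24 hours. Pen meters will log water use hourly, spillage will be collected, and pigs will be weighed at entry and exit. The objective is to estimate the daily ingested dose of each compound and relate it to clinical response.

Both compounds will be assayed separately in water from the bowls, and neither will be calculated from the other. A labelled ratio can change greatly between concentrate and drinker. Trimethoprim may fall more than 90% short while the sulfonamide is near target, even when a fresh concentrate containing organic diluent looks homogeneous. Precipitation is the probable explanation. The evidence does not establish the loss for this formulation or loop, so no correction factor will be used.

**Preparation.** Concentrate targets will equal bowl targets divided by 0.05, giving 5 g/L of sulfamethoxazole and 1 g/L of trimethoprim. Solubility tables will serve only to flag risk. A batch will first be tested for 24 hours in site water at nursery temperature.

**Sampling.** The concentrate and bowls at the start, middle and end of the loop will be sampled before every replacement and approximately 1, 4, 8 and 12 hours afterwards.

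**Recovery.** Each concentration will be divided by its target. Early shortfalls in both compounds will be read as probable filling of the loop, which may take 12 hours. A sustained shortfall in one will be classed as selective loss and located by comparing concentrate with bowls.

**Dose.** For each compound, daily dose (mg/kg) will be the sum over intervals of bowl concentration (mg/L) times water consumed (L/kg). If an assay is unavailable, that dose will be entered as "not determined". A footnote will state the nominal dose and that actual delivery may have been much lower.

**Follow-up.** Equipment will be inspected daily for deposits and flushed after treatment. Sampling will continue beyond the third day after treatment to detect lingering trimethoprim. Poor recovery will prompt a weaker concentrate at a higher setting, or a different formulation, followed by fresh assays.

**Interpretation.** Clinical response will be attributed to the combination only if plasma measurements support exposure to both compounds.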